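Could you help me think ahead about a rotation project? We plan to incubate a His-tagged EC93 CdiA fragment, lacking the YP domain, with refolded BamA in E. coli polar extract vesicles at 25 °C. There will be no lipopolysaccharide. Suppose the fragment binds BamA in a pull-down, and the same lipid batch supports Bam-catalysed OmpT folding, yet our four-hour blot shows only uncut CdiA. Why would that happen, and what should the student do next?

That result would not show that either protein is inactive. Self-cleavage of this fragment can be undetectable in polar extract and efficient in DMPC (14:0 phosphatidylcholine). Your OmpT control validates the extract for folding only, and the pull-down establishes only binding.

The reason is unknown. DMPC might resemble the outer membrane in thickness, be easier to penetrate, or yield more folded, outward-facing BamA. What is established is that cleavage above background in DMPC needs binding to BamA's extracellular surface, but not normal lateral gating.

Have the student proceed as follows.

1. Combine 40 µl of sonicated 20 mg/ml DMPC with 200 µl of 10 µM refolded BamA in Tris-buffered saline (TBS, pH 8.0) containing 0.03% dodecyl maltoside. Make a parallel batch without BamA.
2. Add 8 ml of TBS to each and leave them on ice for 30 minutes.
3. Ultracentrifuge for two hours, resuspend each pellet in 200 µl, and sonicate until translucent.
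4. Dilute the fragment from urea to 1 µM with about 2.5 µM reconstituted BamA, or a matching amount of empty liposomes. Include reactions with the receptor-binding mutant W1519A and a cleavage-site mutant.
5. Incubate for four hours at 25 °C. Use a controlled block, because DMPC melts near 24 °C.
6. Immunoblot, and divide the cleaved signal by the sum of the cleaved and intact signals.

Expect more than 70% cleavage with BamA and roughly 10% in empty liposomes. W1519A should drop to that background, while the cleavage-site mutant should remain whole. If DMPC also fails, check BamA recovery, folding and orientation, then the fragment itself.

Don't substitute just any phosphatidylcholine. At this temperature, saturated C10 and C12 work less well, and saturated C16, saturated C18 and unsaturated versions give no detectable cleavage. Accept the modest background and a lipid foreign to E. coli, and move the cleavage assay into DMPC.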